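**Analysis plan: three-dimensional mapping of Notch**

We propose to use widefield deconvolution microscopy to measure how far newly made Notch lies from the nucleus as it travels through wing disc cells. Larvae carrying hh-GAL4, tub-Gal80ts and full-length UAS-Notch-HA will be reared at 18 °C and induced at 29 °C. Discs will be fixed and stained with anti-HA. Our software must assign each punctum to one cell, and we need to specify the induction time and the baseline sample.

We will induce for two hours, which yields antibody-detectable Notch in well-separated cells while it remains in perinuclear endoplasmic reticulum. Overnight induction would crowd the field with labelled cells and mix protein of different ages, losing the baseline.

Full-height stacks of unshifted, two-hour and overnight siblings, stained for HA and Calnexin, will be examined first. Once unshifted discs prove blank and the pulsed puncta overlap Calnexin, the end of the pulse will define time zero. We will return larvae to 18 °C and measure distances within each isolated cell at 0, 1, 2 and 4 hours.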